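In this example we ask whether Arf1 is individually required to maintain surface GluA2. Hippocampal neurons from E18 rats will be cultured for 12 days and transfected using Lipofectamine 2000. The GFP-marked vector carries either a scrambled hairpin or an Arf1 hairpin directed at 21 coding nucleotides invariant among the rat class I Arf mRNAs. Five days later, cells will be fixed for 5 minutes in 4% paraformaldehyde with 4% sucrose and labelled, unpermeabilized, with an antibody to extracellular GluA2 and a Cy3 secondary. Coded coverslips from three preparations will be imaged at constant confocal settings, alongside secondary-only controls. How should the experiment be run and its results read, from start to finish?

Before you transfect, look at what the hairpin can recognize. Single-gene knockdown relies on the target sequence being unique to one transcript. Yours is invariant among the rat class I Arfs, so it matches Arf3, and Arf2 where expressed, as perfectly as Arf1. Arf3 is abundant in neurons and overlaps with Arf1 in membrane trafficking, so substantial co-depletion is the expected result. Surface GluA2 could fall because you removed both, even if Arf1 alone is dispensable. The scrambled control cannot reveal this, and rescue with overexpressed Arf1 would not settle it, since that could replace either paralogue.

Hairpin stress and incidental seed matches are smaller concerns. The scrambled vector covers general stress reasonably well, and a second targeting sequence addresses seed effects.

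As designed, the experiment tests class I Arfs collectively, so replace the hairpin with two independent ones against Arf1-specific sequence, most easily in the 3′ UTR. Confirm that Arf1 falls while Arf2 and Arf3 are spared, using specific qPCR in sorted or efficiently transduced neurons. Transfect at day 12 with scrambled vector, each hairpin, and hairpin plus resistant Arf1 at near-native levels. At day 17, fix and stain as planned, checking that an intracellular antigen stays unlabelled. Measure background-subtracted Cy3 per dendritic area within the GFP mask, and compare with scrambled within each preparation. A decrease with both hairpins that is reversed by rescue supports an individual requirement for Arf1. No change despite good knockdown suggests that Arf1 is dispensable or that its paralogues compensate.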